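# Following plates and neuromasts in developing sticklebacks

To follow bony plates and neuromasts in live threespine sticklebacks, you might expect to stain the same fish with calcein and DASPEI at every time point. However, repeated DASPEI staining makes neuromast labelling unreliable over time, although the evidence is anecdotal. The cause isn't known. Results also differ between labs, so check the effect in your own fish.

Calcein can be repeated. Weekly staining of young marine fish for about two months shows successive plates appearing in the same individual. A single round of calcein and DASPEI shows both plates and neuromasts clearly enough to score each body segment in marine, benthic and hybrid fish.

The DASPEI caution applies to developing sticklebacks. Whether it extends to adults, other species or other hair cell dyes isn't established, nor is it established that lower doses or longer intervals avoid it.

## Where to start

Start with separate groups for plates and neuromasts. This design is workable, though not known to be better than the alternatives.

1. Follow plates in one cohort of individually housed fish. Stain weekly with 0.2% calcein in zebrafish embryo medium for 10 minutes.
2. Chart neuromasts in separate fish spanning a range of sizes. Stain with calcein as above, then one to two days later with 0.025% DASPEI in embryo medium for 15 minutes. Do not stain these fish again.
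3. Confirm that the design is working. Earlier plates should remain identifiable as new ones appear in the calcein cohort, and both structures should be distinct, segment by segment, at every size in the double-stained fish.

This takes more fish and gives no individual neuromast histories. If fish are plentiful and a series of stages answers your question, simply adopt it and run the check alongside. If fish are scarce or you need individual histories, run the check first.

## Check and decide

Stain a pilot group repeatedly with DASPEI over your whole intended schedule. At each time point, compare neuromast counts and brightness with those of stage-matched siblings receiving DASPEI for the first time. Give both groups the same handling, anaesthesia and imaging.

If labelling declines in both groups, examine developmental stage, handling and the dye before continuing. If both groups label well and match throughout, repeated staining of the same fish is reasonable. If only the repeatedly stained group declines, give each fish DASPEI once and follow plates in a separate cohort with calcein alone.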